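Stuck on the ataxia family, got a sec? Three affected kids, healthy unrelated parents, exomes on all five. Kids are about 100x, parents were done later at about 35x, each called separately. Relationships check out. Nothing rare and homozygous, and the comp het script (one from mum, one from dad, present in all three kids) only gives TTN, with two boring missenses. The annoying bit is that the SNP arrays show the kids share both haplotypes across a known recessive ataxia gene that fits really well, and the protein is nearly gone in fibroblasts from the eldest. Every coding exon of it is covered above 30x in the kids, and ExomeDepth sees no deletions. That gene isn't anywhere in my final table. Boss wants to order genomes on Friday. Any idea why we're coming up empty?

My bet is that your script is dropping a real compound het. With separate calling, a variant missed in a 35x parent looks uninherited, so the whole gene disappears. Pull the kids' shared, unfiltered calls across it and inspect all five BAMs in IGV, even where a parent is confidently called reference, since carriers can be miscalled beside repeats.

- If there are two good variants but a parental call is missing, joint-call all five and check by Sanger even if it stays missing.
- If one was filtered out, relax the frequency and consequence cutoffs and run SpliceAI, including synonymous changes.
- If there is only one or none, suspect a deep intronic variant, structural change or repeat. If the gene is FXN, order GAA repeat testing now.

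Also rerun all genes on the kids' shared variants, using parents afterwards to rank and phase.

If that leaves it unexplained by Friday, order genomes and check fibroblast cDNA, with and without cycloheximide, for aberrant splicing or allele loss.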